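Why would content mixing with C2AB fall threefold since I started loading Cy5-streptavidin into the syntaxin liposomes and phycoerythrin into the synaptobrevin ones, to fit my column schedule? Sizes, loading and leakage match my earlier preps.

The swap itself is the likeliest cause. With C2AB and calcium, this reporter pair can give a much weaker signal with Cy5-streptavidin in the syntaxin liposomes, even when sizes, loading and leakage match. One unproven explanation is that a subset of synaptobrevin liposomes fuses repeatedly, so swapping changes the reporter ratio in the products. One Cy5-streptavidin per two phycoerythrins gives more signal than the reverse, so the same fusion could read lower in your new arrangement.

To check, make both arrangements on the same day from the same stocks, loading 4 µM of each reporter, since excess Cy5-streptavidin may widen the gap. Run them at 1:1 lipid and at your usual ratio, recording lipid mixing too. Keep the lipid dyes on the same side, because that signal also depends on orientation. If it is unchanged, look at the content readout, and if it has also fallen, look at the liposomes.

For the readout, lyse old and new pairs in detergent without competing streptavidin, and compare both the raw maximum and the percentage reached. If normalising removes the difference, it was only a matter of scale. Titrating each reporter against the other will show how much their ratio matters. Also check that you still use the original amounts of syntaxin and synaptobrevin liposomes, since pipetting by reporter would have reversed that ratio.

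If lipid mixing is down too, ask whether the syntaxin liposomes now wait longer, or the protein sits longer in detergent. Syntaxin/SNAP-25 can lose activity without any change in size or leakage. Restore the old timing, keep them cold and use them within a day. Check as well that the lipid recipes didn't move with the reporters, because C2AB stimulation depends strongly on PS and any PIP2 in the syntaxin membrane.

A less likely possibility is that Cy5-streptavidin sticks to the syntaxin liposomes and interferes there. Add some to the outside of an old-style pair and see whether lipid mixing falls. If it does, try a less heavily labelled conjugate or an extra flotation.

If the swapped pair still lags, report both arrangements, and don't quote either or their average as the extent of fusion. You can return phycoerythrin to the syntaxin liposomes for continuity, and pour a second column so you can run both together, but the larger signal isn't necessarily the correct one. Compare conditions only within one arrangement, and confirm key results in the other.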